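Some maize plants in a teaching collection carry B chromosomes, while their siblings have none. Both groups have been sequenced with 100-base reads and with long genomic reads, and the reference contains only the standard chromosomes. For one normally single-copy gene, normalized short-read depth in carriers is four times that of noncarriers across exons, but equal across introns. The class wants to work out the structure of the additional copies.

The usual reading, that these are retrocopies, assumes every intron present gets counted. If n extra copies contain a region and a fraction f of their reads align, its depth ratio is R = (2 + nf)/2. Missing introns (n = 0) and highly diverged introns (f near 0) both give R near 1.

Long reads can raise f, so align them genomically. Carrier excess across variant-rich introns indicates complete copies. Retrocopy reads require intron-sized gaps, which that alignment can reject, so separately realign candidates, including clipped and unmapped reads, with splice-aware GMAP and seek directly joined exons.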